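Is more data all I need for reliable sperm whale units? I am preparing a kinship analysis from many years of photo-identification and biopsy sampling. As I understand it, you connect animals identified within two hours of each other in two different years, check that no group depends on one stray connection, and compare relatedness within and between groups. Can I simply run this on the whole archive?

Use that run only as a draft. A longer archive gives pairs more chances to qualify, and a connection lasts forever. Units drifting together can qualify years before they become inseparable, and matrilines can qualify despite frequent separation. Both can produce plenty of connections, so your check may pass.

Before looking at the genetics, take each draft unit one well-observed year at a time. Weight every pair by its half-weight index, which is double the days spent in the same surface cluster, divided by the two animals' identification days added together. Apply eigenvector-based modularity. A result above approximately 0.3 points to real subsets, although whales with absolute eigenvector values under 0.1 are not securely placed.

The deciding step is a yearly table of days those subsets were together and apart. Sustained movement towards constant companionship indicates a merger, so list the original units separately with its date. Ups and downs call for one unit with named modules.

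This advice draws on very few documented cases, so see whether your kinship result survives both pooling and splitting. Finding no division in a thinly sampled year does not show cohesion.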